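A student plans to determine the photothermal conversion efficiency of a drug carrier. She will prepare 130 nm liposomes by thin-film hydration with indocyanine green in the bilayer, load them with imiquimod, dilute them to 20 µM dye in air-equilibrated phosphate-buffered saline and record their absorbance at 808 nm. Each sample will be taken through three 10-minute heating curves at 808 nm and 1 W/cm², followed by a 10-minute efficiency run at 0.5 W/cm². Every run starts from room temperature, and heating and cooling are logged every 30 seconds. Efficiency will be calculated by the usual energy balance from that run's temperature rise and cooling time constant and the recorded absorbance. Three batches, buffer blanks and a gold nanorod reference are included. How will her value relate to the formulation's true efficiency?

The usual energy balance was developed for stable absorbers such as gold particles, and it assumes that the recorded absorbance still applies during the efficiency run. I doubt that for indocyanine green, which generates singlet oxygen in aerated buffer and is destroyed by it. Her three preliminary runs deliver 1,800 J/cm², with heating, between the absorbance reading and the measurement.

Could the bilayer protect it enough? It slows degradation, but I would still expect substantial bleaching at that dose, and warming may release some dye. As a rough illustration, if absorbance falls from 1.0 to 0.3, the absorbed fraction falls from 90% to 50%, and she obtains only about 55% of the true efficiency. A high starting absorbance cushions the early losses, but probably not thirty minutes' worth. The batches will bleach alike, and neither the blanks nor the stable nanorods will reveal it.

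Her value will most likely be substantially too low, because she divides heat from a bleached sample by the light a fresh one would absorb. She should use a fresh aliquot for the efficiency run and read absorbance immediately before and after. If it drops even then, she should use the initial heating slope.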